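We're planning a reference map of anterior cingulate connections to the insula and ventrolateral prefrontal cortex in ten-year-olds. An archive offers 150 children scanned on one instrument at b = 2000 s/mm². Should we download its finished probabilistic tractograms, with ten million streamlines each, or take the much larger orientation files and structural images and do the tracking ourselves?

With finished tractograms, someone else's algorithm has already chosen between overlapping strong and weak signals. Such choices favor the strong, and filtering the output cannot restore paths that were never taken.

In adults, anterior–posterior bundles in deep frontal white matter often mask your lateral routes. Children have those bundles, so I'd suspect similar omissions, which could be misread as immature connections.

Take the orientation files. Check whether ordinary tracking yields few lateral streamlines where orientations run mostly front to back. If it does, align the children to an age-appropriate template, divide each direction's amplitude in the crossing white matter by its across-child standard deviation at that voxel, and retrack with matching settings. The adult benefit isn't established for children or for multi-tissue deconvolution. Look for selective gains along routes known from tracing, and release both maps.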